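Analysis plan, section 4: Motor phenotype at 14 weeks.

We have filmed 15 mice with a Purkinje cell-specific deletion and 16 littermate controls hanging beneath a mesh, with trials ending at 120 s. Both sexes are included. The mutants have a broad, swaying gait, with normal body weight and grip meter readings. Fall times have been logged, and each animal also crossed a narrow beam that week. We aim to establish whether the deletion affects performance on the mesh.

The main outcome will be hindlimb releases, defined as the hindpaws leaving the mesh while the forepaws keep hold. We predict substantially more in controls. An uncoordinated but strong mouse tends to keep its feet anchored, so treating releases as grip failures could reverse the genotype ranking. They will never enter an error score.

The second outcome will be immobility, expressed as episode count and total seconds, with higher values indicating impairment. We will try a 1 s minimum on coded pilot clips and then lock the threshold, because requiring 3 s could discard many pauses.

A blinded scorer will separately log missed grasps, slips ending directly in falls, and forelimb releases, for which we predict no direction. Unequal hang times will be handled by dividing counts and immobile seconds by hang time. We will report latency and the proportion completing 120 s, without taking similar values near that limit as evidence of normality.

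Because this interpretation has limited support, we will calculate Spearman correlations with beam missteps within each genotype. If frequent releasers misstep more or fall early, we will reconsider releases as failures.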